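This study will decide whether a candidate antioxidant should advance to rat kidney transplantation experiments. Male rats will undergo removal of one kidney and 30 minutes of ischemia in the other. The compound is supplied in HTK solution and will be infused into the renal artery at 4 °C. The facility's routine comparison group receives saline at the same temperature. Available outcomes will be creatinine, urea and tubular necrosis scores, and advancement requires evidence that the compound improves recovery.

The primary contrast will be compound in HTK against HTK alone, both at 4 °C. Comparison with saline could credit an inactive compound with its vehicle's advantage. Cold saline can injure kidneys more severely, and for longer, than the mild insult of warm clamping. It is similarly damaging at 15 °C, while HTK, a preservation solution, causes less injury and performs best at 4 °C.

Because this pattern has limited support and is inconsistent between laboratories, we will verify it using saline and clamp-only arms. Sham and unflushed vessel-repair arms will assess surgical injury. All ischemic arms will have equal ischemia times.

Day 1 creatinine will be tested two-sided at α = 0.05. For 80% power, each arm will contain 16(s/d)² + 1 rats, plus losses, where s is the pilot standard deviation and d is the expected difference in the primary contrast. Blood will be sampled at baseline, and blood and histology on days 1, 3 and 5.

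Advancement requires benefit over HTK alone, normal shams and clamp-only recovery under way by day 3.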